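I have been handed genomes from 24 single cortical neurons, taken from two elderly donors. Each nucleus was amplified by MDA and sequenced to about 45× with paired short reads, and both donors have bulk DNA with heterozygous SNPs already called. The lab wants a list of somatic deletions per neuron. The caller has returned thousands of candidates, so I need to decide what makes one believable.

I should phase candidates to nearby SNPs and allow one reference-looking read on the deletion haplotype, but no deletion reads on the other. My instinct is to demand perfect agreement. However, mismapping and mis-clipping disguise deletion reads as reference, so that would cost roughly 30% of real events.

First I'll relabel reads against each breakpoint's clipped consensus, and require two supporters. I'll drop candidates that are present or uninformative in bulk, have over 40% inverted supporting pairs, or contain heterozygous SNPs averaging over 10% minor allele fraction.

The allowance admits more chimeras, so every neuron needs its own cutoff. I'll compute T(c), the candidates with c supporting reads divided by the positions with c phaseable reads. Real deletions should contribute a constant rate while errors fade, so I'll fit T(c) = k1 + k2·exp(−k3(c−2)) with nonnegative parameters. My cutoff is the lowest count at which the exponential term, summed from there upward, is under 10% of summed T. Neurons with failed fits or no decay are out.

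To check the allowance, I'll compare recovery of phaseable germline heterozygous deletions with and without it.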